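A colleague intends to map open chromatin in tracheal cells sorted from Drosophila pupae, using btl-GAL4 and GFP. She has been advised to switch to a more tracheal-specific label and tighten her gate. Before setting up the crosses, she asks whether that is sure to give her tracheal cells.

No, the improvement is untested, though it is the right thing to try if her sort is mixed. In embryos, an ordinary sort on the direct btl reporter enriches trachealess only about twofold and retains transcripts from beyond trachea and midline. Pupae need their own check.

She should gate against unlabelled cells and compare replicate pilot sorts with input by qPCR, using readily detected markers of trachea and surrounding tissues. If trachea rises strongly and the others nearly vanish, she can proceed. Otherwise, she should make both changes, exclude clumps and retest before mapping chromatin.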